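Cell types share genes, so a marker that looks exclusive in a narrow survey may fail in a wider one. F4/80, for example, is routinely used to identify mouse macrophages. In inflamed skin it can also mark cells bearing the neutrophil protein Ly6G. Without a Ly6G stain, their abundant production of reactive oxygen is attributed to macrophages.

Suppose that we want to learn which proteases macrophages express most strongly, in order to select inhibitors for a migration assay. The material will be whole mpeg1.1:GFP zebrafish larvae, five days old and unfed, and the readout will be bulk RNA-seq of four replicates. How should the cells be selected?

Sorting on the reporter alone would pool every lineage that uses one gene. GFP takes the place of F4/80, and protease transcripts that of reactive oxygen. An enzyme abundant in neutrophils could thus become our leading "macrophage" target.

Even at this stage, neutrophils, metaphocytes, NK-like cells and dendritic-like cells express *mpeg1.1* and survive autofluorescence gating. With so many populations involved, one exclusion marker like Ly6G is insufficient. Require a second macrophage reporter, such as red *mfap4*, as well as excluding labelled neutrophils. Validate the combination by qPCR, in which *mpx*, *cldnh*, *eomesa* and *flt3* should decline against total GFP-positive cells, and count remaining contaminants by in situ hybridization before sequencing.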